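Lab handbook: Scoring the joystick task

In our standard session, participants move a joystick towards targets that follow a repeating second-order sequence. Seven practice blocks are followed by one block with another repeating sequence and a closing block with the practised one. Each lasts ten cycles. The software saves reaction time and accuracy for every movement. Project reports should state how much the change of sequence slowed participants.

People start adjusting to a new sequence within two or three cycles, and take similarly long to switch back. Subtracting neighbouring blocks from the entire transfer block therefore tends to understate the slowing.

1. Plot median correct reaction time by cycle for the last three blocks, because block summaries hide both adjustments.
2. Preselect a two-cycle early window, so that noise cannot guide your choice. Begin at trial three, since earlier targets are unpredictable.
3. Report early transfer minus late practice as the initial cost, because little adaptation has yet occurred. Where practice shows warm-up or rest effects, use block seven's early window to cancel them.
4. Report adaptation as early minus late transfer, with equal windows. Deduct block seven's equivalent difference to remove drift.
5. Score recovery on its own. Keep the first three return cycles out of baselines, which they can inflate.
6. Include the whole-block cost, and favour it for precision when the transfer curve is flat.
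7. Check split-half reliability before comparing people, because these short windows are noisy and rest only on limited gaze evidence.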